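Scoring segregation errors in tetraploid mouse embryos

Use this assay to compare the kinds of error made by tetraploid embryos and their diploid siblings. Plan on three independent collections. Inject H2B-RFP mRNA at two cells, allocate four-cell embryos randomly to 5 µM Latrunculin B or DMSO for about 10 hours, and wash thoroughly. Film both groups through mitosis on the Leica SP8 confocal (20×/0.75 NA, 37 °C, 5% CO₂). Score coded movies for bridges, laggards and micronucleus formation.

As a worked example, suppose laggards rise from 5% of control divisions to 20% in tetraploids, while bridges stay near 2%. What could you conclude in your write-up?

Your readout is fluorescent chromatin left between, or stretched across, the separating chromosome masses, so it helps to ask what you would see if tetraploidy did nothing to segregation fidelity. Twice as many chromosomes still provide twice as many chances to lag. With independent errors, 5% of divisions would become about 10%. That accounts for part of your increase, but reaching 20% requires roughly a further doubling of the rate per chromosome. Larger chromatin masses could also hide some laggards, although that would shrink the difference.

Repeated laser exposure could conceivably harm tetraploids more than diploids. However, both groups receive the same reporter before allocation and are filmed on the same system, and a tetraploid cell has twice the chromatin in about twice the volume. Light would have to cause errors selectively in an extra 10 to 15% of tetraploid divisions. Damage on that scale should also tend to produce bridges, fragments or arrest, so bridges staying near 2% argues against it. With matched settings, this is an unlikely explanation.

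Residual latrunculin is also a weak candidate. Its action reverses quickly on washing, the scored mitoses come hours later, and successful cytokinesis in your movies will show that actin has recovered.

You could conclude that tetraploid embryos generated by cytokinesis failure show about four times as many divisions with lagging chromosomes, an increase of 15 percentage points, with no detectable increase in bridges. Report this per division, noting that chromosome number alone predicts about 10%, and compare equivalent cycles, since four binucleated cells correspond to eight diploid cells. The pattern is consistent with faulty kinetochore-microtubule attachments, although H2B imaging alone does not establish that mechanism, and bridges are too rare to exclude a small change.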